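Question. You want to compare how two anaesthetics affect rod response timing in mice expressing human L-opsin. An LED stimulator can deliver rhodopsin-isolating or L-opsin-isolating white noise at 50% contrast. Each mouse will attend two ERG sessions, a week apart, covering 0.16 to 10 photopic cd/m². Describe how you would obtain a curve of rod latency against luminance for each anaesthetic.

Model answer. Comparing latencies across conditions requires timing the same event in each. When a waveform changes sign, peaks and troughs trade places, and a switch of landmark passes for a change of speed.

Here the dim-light landmark is the rod trough near 32 ms. At about 2.5 to 10 cd/m², it can be replaced by an inverted cone-like response, nearly as large as the direct one, with a trough near 40 ms. If the switch came at a lower luminance under one anaesthetic, that drug would appear to slow the rods. The reversal is unexplained and inconsistently seen across laboratories, so test for it under each drug.

Record both stimuli twice per level, along with a steady background. Cross-correlate with the modulated pigment's excitation, since an individual LED may run in counterphase and flip the sign. Classify each rhodopsin trace against the noise, the dimmest rod trace and the negated L-opsin trace, using signed correlation. Only then measure latencies, from zero lag, for levels with the normal rod shape. Leave inverted levels off the curves and display them separately.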